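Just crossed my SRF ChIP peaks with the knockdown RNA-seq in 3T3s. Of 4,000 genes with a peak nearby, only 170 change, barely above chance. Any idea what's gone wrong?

Quite possibly nothing has gone wrong. Most binding sites have little effect on the nearest gene, so a list of 4,000 dilutes the real targets. I'd check these in order:

1. The comparison may be too broad. Keep strong, reproducible peaks with a CArG box within about 2 kb of a start site, and compare those genes' fold changes with expression-matched unbound genes. A cumulative distribution plot can reveal shifts that significance cutoffs miss. If you add distal peaks back, require overlap with DNase or ATAC sites from similarly treated 3T3s or other mouse fibroblasts, since peaks outside open chromatin are often false and pad the gene list.
2. The cells may need stimulation. Many SRF targets show their dependence mainly during induction. Starve overnight in 0.5% serum, add 15%, and sample at 0, 30 and 90 minutes.
3. Too much SRF may remain. Aim for at least 80% protein loss by western blot, since strong sites can stay occupied after partial depletion.
4. Secondary effects may dominate. If you harvested after several days, try about 48 hours with two independent siRNAs.

The quickest check is Acta2, Tagln, Vcl, Egr1 and Fos in your existing data. If the cytoskeletal genes fall, refine the analysis. If Egr1 and Fos are barely expressed, add stimulation. If well-expressed targets stay flat, suspect the knockdown, and consider a degron if you can't deepen it.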